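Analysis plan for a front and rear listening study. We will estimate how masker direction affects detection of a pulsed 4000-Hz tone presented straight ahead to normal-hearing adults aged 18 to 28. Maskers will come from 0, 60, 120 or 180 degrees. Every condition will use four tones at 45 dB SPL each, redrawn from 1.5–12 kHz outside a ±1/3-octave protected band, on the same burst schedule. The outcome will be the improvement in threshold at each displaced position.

For each participant, we will subtract the threshold at each displaced position from that participant's threshold with the masker at 0 degrees. This one co-located value will serve as the baseline for all three release scores.

A shared baseline would be misleading if conditions drew their tones from different ranges. A sparse random-tone masker spanning three octaves around the signal gives thresholds about 20 dB higher on average than one spanning six, and that difference would enter the release score. In this study the range is always 1.5–12 kHz, and tone count, level and timing are also constant. Direction is the only manipulated variable, so no further baseline or range correction is required.

Positions will be interleaved within participants. We will also measure thresholds in quiet, so that we can see whether anyone with a small release had little masking to begin with.

We will report individual scores and the mean with its confidence interval at 60, 120 and 180 degrees, all against the common co-located reference.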